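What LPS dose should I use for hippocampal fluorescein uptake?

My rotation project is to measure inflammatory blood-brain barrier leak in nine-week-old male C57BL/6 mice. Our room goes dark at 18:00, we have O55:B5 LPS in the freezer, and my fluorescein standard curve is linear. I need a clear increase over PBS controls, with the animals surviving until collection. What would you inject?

Best answer: Most people would inject once and escalate, but a single evening dose can go from barely any leak at 3 mg/kg to deaths at 5 mg/kg. Repeat a smaller amount instead. Give 2 mg/kg intraperitoneally at 19:00, under red light, on Monday and again on Tuesday. Measure fluorescein uptake at 19:00 on Wednesday, when you can expect consistent leak with negligible mortality. The evidence is thin and labs disagree, so first check survival and leak in a few mice alongside PBS controls injected at the same hours.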